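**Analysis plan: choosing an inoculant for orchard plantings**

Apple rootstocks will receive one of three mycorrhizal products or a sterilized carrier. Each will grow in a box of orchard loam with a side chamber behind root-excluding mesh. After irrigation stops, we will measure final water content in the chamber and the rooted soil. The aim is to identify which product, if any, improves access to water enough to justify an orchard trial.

**Primary outcome.** We will score drying beyond that predicted for undivided soil. Ranking products against the carrier alone could reward bridging of the mesh, which can lose hydraulic contact with drying loam. Orchards have no such barrier.

**Baselines.** Replicate fungus-free cores, 5 cm tall and packed to box density, will be prepared with and without mesh at mid-height. After saturation, they will dry from above, with twice-daily weighing and tensiometers 1.25 cm either side of the midplane. Larger potential differences with mesh at similar flux will indicate a barrier.

Using the retention curve, we will express each box's rooted-soil moisture as an upper reading and translate the corresponding lower readings into two chamber predictions.

**Decision.** Provided carrier chambers match the mesh prediction, products will earn credit for drying beyond the no-mesh prediction, allowing for replicate uncertainty, distance and drying rate. Extrapolations will be flagged. If mesh has no effect, we will compare treatments directly.

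**Limits.** Evidence for bridging is sparse and indirect. Before rejecting a product, we will check intact, mesh-free cores for altered retention and conductivity.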